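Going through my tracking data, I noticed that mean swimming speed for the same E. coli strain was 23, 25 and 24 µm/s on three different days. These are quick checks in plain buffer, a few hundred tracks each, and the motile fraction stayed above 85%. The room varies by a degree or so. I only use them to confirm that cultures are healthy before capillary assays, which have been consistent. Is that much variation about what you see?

Yes, that's normal, and quite tight. Your three means sit within about 4% of 24 µm/s, which is a typical speed for healthy E. coli in plain buffer at room temperature. A degree of temperature drift and small differences in harvest density can easily account for that much.

With a few hundred tracks, the standard error for each day will be small, so the differences could even come out statistically significant. That would only reflect how precisely you measured three slightly different cultures. With over 85% of cells motile and consistent capillary assays, your check is doing its job, and I'd carry on as you are.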